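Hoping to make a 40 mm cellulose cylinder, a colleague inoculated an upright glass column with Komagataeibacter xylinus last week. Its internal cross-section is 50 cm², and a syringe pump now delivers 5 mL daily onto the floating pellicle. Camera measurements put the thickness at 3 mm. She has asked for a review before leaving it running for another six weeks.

Restart with stainless steel mesh clamped level at the starting liquid surface, so the first pellicle grows into it. Although the pump adds only 1 mm daily, that can flood an increasingly heavy, unattached pellicle and leave a column of separate discs.

Choose a weave with gaps around 1 mm. Gaps near 0.2 mm provide no hold, and 2 mm gaps sacrifice more cellulose during removal. This sizing is only a rough guide, so confirm that the pellicle has attached before resuming the same feed. Halve the finished cylinder lengthwise to check bonding.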